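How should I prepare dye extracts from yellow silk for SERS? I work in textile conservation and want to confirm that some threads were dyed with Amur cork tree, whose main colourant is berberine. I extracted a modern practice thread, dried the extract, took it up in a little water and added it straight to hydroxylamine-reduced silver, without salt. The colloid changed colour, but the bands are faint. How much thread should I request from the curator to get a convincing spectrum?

Before cutting more silk, dilute what you have. When berberine itself aggregates this colloid, the best signal comes at about 1 µM in the final mixture. Expect a severalfold loss at 10-100 µM and nothing at 0.1 µM. Your faint bands could lie on either side of that narrow peak.

Make tenfold, hundredfold and thousandfold dilutions. Add one volume of each, and of the neat extract, to nineteen volumes of fresh colloid. Prepare a control the same way from 20 µM berberine. Measure each immediately and compare the areas at 1242-1308 cm⁻¹. If dilution raises the signal, you had too much dye. Refine around the winner, and ask for more thread only if the neat extract is best.

Take extinction spectra too, and favour the mixture with the strongest band near 700 nm. Overloaded mixtures also change colour, and surface coverage calculations are too loose to find the peak.

The 1 µM figure comes from pure berberine in water. Salts or mordants could shift or erase the optimum, so trust your own dilution series.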